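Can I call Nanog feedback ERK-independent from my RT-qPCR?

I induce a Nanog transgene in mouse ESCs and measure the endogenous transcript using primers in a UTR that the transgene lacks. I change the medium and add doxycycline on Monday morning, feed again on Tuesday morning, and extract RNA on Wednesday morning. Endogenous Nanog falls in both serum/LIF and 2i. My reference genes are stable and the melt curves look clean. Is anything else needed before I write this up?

Your RNA is collected a full day after the last feed. In 2i, phospho-ERK is undetectable for around four hours, but it reappears from about eight. CHIR99021 causes this despite the 1 µM PD0325901, and it needs no NANOG induction. Your cells may have had ERK activity for much of both days.

The condition you most need is serum/LIF plus PD alone. Expect phospho-ERK to stay down between daily feeds and the autorepression you see in 2i to go away. Reports from different labs are mixed and these timings reflect one background, so check your cells as follows.

1. Grow them for two or more passages in serum/LIF with vehicle, 1 µM PD, 3 µM CHIR, or the pair. Carry along serum-free 2i if that is what you use.

2. Take lysates 1, 4, 8, 12, 16 and 24 hours after each feed. Probe for phosphorylated and total ERK, with PD and 2i side by side. If the signal comes back, titrate one drug at a time until it stays off.

3. Give every medium its own no-doxycycline control, because starting expression differs. With at least three biological replicates, compute 1 − (induced/uninduced). Use normalised linear expression, not Ct values.

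4. Check transgene induction everywhere. Poor induction or a Nanog-low culture can mimic a blocked response.

5. Repeat without CHIR using 2 µM SU5402 to block FGF receptors, or use an Fgf4 or Fgfr2 knockout.

Write "dependent" if feedback fails under lasting suppression but operates where phospho-ERK reappears. Write "independent" only if it survives with suppression confirmed from Monday to Wednesday.

The way CHIR raises phospho-ERK remains unsettled, and blaming that activity for repression in 2i is still an inference. For direct evidence, leave CHIR in, raise PD until the rebound is gone, and see whether the feedback goes too.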